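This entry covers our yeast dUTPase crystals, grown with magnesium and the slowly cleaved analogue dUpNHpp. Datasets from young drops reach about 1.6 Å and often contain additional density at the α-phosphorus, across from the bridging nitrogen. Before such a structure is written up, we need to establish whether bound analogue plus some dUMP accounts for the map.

1. Age identical co-crystals without adding analogue, because dUMP formed in place can keep its inverted pose even without ordered magnesium or leaving group.
2. Confirm that omit maps show only the monophosphate, so the reference is independently established.
3. Build that pose from the density and use it in the mixture. Soaked dUMP can relax, leaving the peak unfilled and suggesting a false intermediate.
4. Compare with a dUMP soak, since the evidence comes from a single enzyme. If the poses match, use either.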